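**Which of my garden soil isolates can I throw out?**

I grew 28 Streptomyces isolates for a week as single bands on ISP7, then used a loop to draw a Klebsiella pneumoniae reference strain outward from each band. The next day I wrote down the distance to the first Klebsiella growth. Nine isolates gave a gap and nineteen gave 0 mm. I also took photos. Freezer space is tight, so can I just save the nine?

**Best answer**

Klebsiella can grow right against an active Streptomyces and still be inhibited farther down the streak, so keep the nineteen for now. This Eagle effect has been seen on ISP7 specifically, although evidence is limited and the mechanism is untested.

Check your photos for thin or empty stretches anywhere along the streaks. Unfortunately, a loop drawn outward sheds progressively fewer cells, so a fading tail is ambiguous. Repeat the assay this way:

1. Swab fresh 0.5 McFarland suspension evenly in full-length streaks, marking their ends. Run some toward the band and others away.
2. Do likewise on replicate producer-free ISP7 plates of equal age. These must grow evenly, and their variation sets how much thinning counts.
3. Record where each affected stretch begins and ends relative to the band's edge. Subtract to get lengths, and total complete and partial inhibition separately.

Save anything that inhibits at a similar distance in both directions, even with no gap. Note isolated colonies near the band, which may be resistant variants. Call an isolate inactive here only if its entire streaks resemble the controls.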